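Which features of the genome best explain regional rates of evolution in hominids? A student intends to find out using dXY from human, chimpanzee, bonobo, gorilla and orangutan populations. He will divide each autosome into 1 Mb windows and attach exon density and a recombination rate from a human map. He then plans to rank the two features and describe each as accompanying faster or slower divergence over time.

**Question 1. Why might one description per feature be misleading?**

The direction can depend on which part of the chromosome is included. On one or more great ape chromosomes, divergence covaries positively with recombination overall, and more so for older splits. Within the middle half, the covariance is negative and sinks with age. The ends both recombine and diverge more, so an overall label of "faster" misdescribes the interior. Exon density behaves differently in that case, with a covariance that decreases in both analyses. Because the recombination result has not been uniform from lab to lab, the student needs to verify it chromosome by chromosome.

**Question 2. What should he calculate before ranking anything?**

He needs two sets of windows, one complete and one lacking the outer quarter on each side. Within each set, and for every population pair, he calculates Σ(xᵢ − x̄)(dᵢ − d̄)/(n − 1), where x is the feature, d is dXY and n is the window count. He plots these covariances against split time and fits a slope for each feature and set. Correlations alone would give a noisier view of the youngest pairs.

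To see whether a handful of windows drives the outcome, he repeatedly draws contiguous blocks with replacement and refits the slopes to obtain intervals. All pairs receive the same draw, since they share windows and parts of the tree. He also tries another trim, such as 30% per side.

**Question 3. How should the outcome affect his table?**

Recombination earns the description "reverses" only when its complete-chromosome interval lies above zero and its interior interval lies below zero under both trims. An interval overlapping zero gives no verdict, and a negative slope is insufficient grounds for writing "selection". He should put the features on a common scale and give whole-chromosome and interior rankings in adjacent columns, with each signed slope and its interval.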